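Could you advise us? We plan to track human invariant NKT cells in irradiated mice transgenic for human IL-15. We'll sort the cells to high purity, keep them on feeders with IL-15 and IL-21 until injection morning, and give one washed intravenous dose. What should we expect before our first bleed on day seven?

Your cells will leave sustained stimulation with no pause, and physiology often lags behind a change of surroundings. Worms raised warm, for instance, later respond differently to heat shock, possibly because they have acclimated.

Your cytokines could leave a similar imprint. NK cells grown this way can cause sometimes severe weight loss in these hosts within 48 hours, probably through continued activation. For NKT cells I only suspect it, but you could lose mice before sampling.

Two to four cytokine-free days can prevent the NK reaction with engraftment apparently intact. Wash some of your cells, rest them for 48 hours in RPMI with 10% serum, and pilot them beside unrested cells. Weigh daily, apply humane endpoints, and compare plasma IFN-γ and persistence before choosing.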